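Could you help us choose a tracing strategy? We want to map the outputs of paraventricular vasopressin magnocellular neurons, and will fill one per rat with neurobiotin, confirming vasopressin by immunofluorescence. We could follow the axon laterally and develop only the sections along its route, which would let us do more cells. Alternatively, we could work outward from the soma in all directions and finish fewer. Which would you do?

Most people would worry about filling an oxytocin cell by mistake, but your immunostaining covers that. My concern is letting the first find determine where you look next. Such a search can extend what it has found, but has little chance of revealing a second example elsewhere.

These cells can have several independent axon-like processes. Following only the lateral one would leave the others as stumps that pass for dendrites, and you might wrongly report an output to the pituitary alone.

Take the second route, and let each process's full course decide its name. Record everything leaving the soma and proximal dendrites at 100×. Develop alternate sections outward until label ends, then fill in the series. Look medially, beside the third ventricle, as well as laterally. When a fiber vanishes at the fornix, stria medullaris or internal capsule, search farther along and in the tract's targets, reporting any link as inferred. Keep separate tallies of independent origins, collaterals and unclassified beaded processes.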